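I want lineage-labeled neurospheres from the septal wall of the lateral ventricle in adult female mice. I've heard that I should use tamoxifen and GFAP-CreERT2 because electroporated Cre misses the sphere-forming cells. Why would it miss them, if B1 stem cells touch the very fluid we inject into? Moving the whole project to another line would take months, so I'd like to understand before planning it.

The reason is unsettled. What is clear is that the delivery route selects the cells. In the striatal wall of young adult male mice, electroporated GFAP plasmids mainly label quiescent surface cells, most of which lack B1 morphology. They form no spheres, and Nestin or CAG promoters do no better. The few olfactory bulb neurons that become labeled could come from a separate lineage or a handful of conventional stem cells. Either way, tamoxifen-induced GFAP-CreERT2 gives full-sized labeled spheres there, while marking GFAP-positive cells across the niche.

For the septal wall in females, assume neither success nor failure, and make a small comparison before moving the project. Obtain about six GFAP-CreERT2 reporter females. Electroporate three with your Cre plasmid, and give three others two tamoxifen gavages at your approved dose. After one week, culture their septal walls in 20 ng/ml EGF.

If the same problem applies, electroporation will give only tiny labeled clusters among unlabeled spheres. Move the project to tamoxifen induction if that group alone produces full-sized labeled spheres.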